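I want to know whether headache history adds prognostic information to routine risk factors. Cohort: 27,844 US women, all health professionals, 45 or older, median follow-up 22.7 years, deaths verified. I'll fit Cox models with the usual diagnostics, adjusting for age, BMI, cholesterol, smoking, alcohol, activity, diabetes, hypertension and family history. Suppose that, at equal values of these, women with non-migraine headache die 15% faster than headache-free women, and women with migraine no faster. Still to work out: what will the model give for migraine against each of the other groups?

With headache-free women as the reference, the stated hazards at equal covariate values are 1.00 for migraine and 1.15 for non-migraine headache. A Cox model with headache history as a three-level factor estimates these conditional contrasts, and changing the reference simply divides one by the other.

Omitted income and education deserve consideration, since both may relate to headache and mortality. They could matter for a causal claim, although a cohort of health professionals narrows their range. Here, however, the question is prognostic, and the supposed rates are already defined at equal values of the variables in the model. Any socioeconomic contribution is included in those rates, so its omission cannot move the expected estimates away from them.

Coding could matter more. Pooling headache-free women with those who have non-migraine headache would produce a mixed reference group and make migraine look slightly protective. Keeping the three groups separate, as the requested comparisons require, avoids this.

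The model should therefore give a hazard ratio of about 1.00 for migraine versus no headache, and about 0.87 (1/1.15) for migraine versus non-migraine headache, subject to sampling error. That 13% lower hazard reflects the excess in the non-migraine group and is no evidence that migraine protects. Its confidence interval can be obtained by refitting with non-migraine headache as the reference. Headache history would thus carry some prognostic information, through the non-migraine category. A two-degree-of-freedom likelihood ratio test against the routine model would assess that addition, though any gain in discrimination is likely to be small.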